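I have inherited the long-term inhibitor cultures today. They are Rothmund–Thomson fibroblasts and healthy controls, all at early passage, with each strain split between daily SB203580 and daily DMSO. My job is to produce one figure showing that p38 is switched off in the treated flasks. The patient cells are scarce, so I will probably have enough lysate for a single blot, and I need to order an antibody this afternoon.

A phosphorylation site reports on a pathway only if that pathway is what keeps it phosphorylated. HSP27 Ser82 lies two steps from p38, by way of MK2, and other kinases can reach it. In Rothmund–Thomson cells it can remain strong under effective SB203580 treatment. I could spend my only blot on it, watch the controls respond, and wrongly decide that the patient cells had escaped the drug. The evidence for that behaviour is slim, but I cannot afford the gamble.

So I will order anti-total MK2, since p38 acts on MK2 directly. I will load each DMSO sample beside its treated partner, spread out 45–50 kDa, and use vinculin for loading because actin runs too close. I want two bands with DMSO and only the lower one with drug, the slower band being activated MK2. If DMSO gives no doublet, I cannot call it either way.

Any spare lysate can go to phosphorylated and total HSP27, to see whether they agree with MK2 here. A stubborn HSP27 signal alone will not make me add more drug.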